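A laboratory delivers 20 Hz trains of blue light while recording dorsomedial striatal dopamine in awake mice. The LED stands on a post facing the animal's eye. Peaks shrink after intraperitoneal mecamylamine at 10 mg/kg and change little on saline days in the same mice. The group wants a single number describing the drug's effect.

A measured peak is proportional to both release and optical gain, so dividing the post-injection peak by the pre-injection peak cancels a stable gain. Call this ratio M for mecamylamine and S for saline. Dividing M by S then removes shared drift, giving a fractional reduction of 1 − M/S.

Had the light driven corticostriatal terminals optogenetically, systemic dosing could have concealed nicotinic dependence, requiring infusion at the fiber. This LED stimulates the eye, and visual responses are susceptible to injected mecamylamine. Average the reduction across mice and report it without assigning the receptors a location.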